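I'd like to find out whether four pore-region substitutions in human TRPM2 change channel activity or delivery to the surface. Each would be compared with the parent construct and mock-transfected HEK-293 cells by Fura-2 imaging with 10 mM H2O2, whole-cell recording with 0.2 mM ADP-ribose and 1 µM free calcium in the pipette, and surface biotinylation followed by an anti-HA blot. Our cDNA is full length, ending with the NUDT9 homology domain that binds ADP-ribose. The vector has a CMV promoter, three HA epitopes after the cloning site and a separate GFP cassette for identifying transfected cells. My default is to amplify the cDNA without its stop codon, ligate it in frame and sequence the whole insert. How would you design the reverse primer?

The primer determines whether the channel ends at its native residue or carries a linker and three HA epitopes, so the first matter is whether that extension is harmless.

If it is, the tagged parent should give a peroxide-evoked calcium rise, a large ADP-ribose current and a biotinylated band. A mutant with normal surface labelling but no current would then indicate a defect in gating or conduction.

The tag could produce that same pattern. It adds roughly thirty or more residues to each of four NUDT9 homology domains, which must bind ADP-ribose and rearrange against neighbouring domains for human TRPM2 to open. Interference there could impair opening while sparing delivery. Agreement between imaging and recording would not exclude this, because peroxide acts largely by generating ADP-ribose. Sequencing and GFP fluorescence say nothing about gating.

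Having the same tag on the parent helps only partly. An inactive parent would be recognized against mock cells, but the whole mutant series would then be useless for functional work. A partly impaired parent could pass that comparison under such strong stimulation, yet make a mild substitution look severe. The tag may be tolerated, but nothing stated establishes this, and the design has no untagged reference.

Only the blot needs HA, since GFP already identifies cells for imaging and recording. Keeping the stop codon therefore removes the risk from the activity measurements without changing vectors.

The reverse primer for functional work should read, from 5′ to 3′, about six spare bases, a cloning site absent from the insert, the reverse complement of the stop codon, and the reverse complement of the last 20 to 25 coding bases. A second version, omitting the stop and preserving the HA reading frame, supplies the constructs for biotinylation. Recording the tagged parent alongside the untagged one will show whether the surface data come from a functionally altered channel and need that qualification.

The plan is thus to retain the stop codon for Fura-2 imaging and patch clamp, and to use the stop-free primer for the matching surface-labelling set.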